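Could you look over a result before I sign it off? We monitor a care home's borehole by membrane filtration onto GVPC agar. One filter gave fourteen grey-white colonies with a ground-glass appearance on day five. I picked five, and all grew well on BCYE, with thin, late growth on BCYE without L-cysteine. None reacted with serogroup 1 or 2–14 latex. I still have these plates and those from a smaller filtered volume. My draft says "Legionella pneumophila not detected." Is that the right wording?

Change it to "presumptive L. pneumophila, identification pending." Some environmental L. pneumophila grow slowly and sparsely without cysteine and also react with neither latex reagent, so both tests can wrongly reject the same isolate. Your typical colonies fit that pattern. Another passage on cysteine-free agar will not decide it, because the growth can persist after any carried-over nutrients are gone.

1. Run MALDI-MS on each isolate in duplicate, using a library that covers Legionella. Accept L. pneumophila if at least one spot matches with a score above 2.00. A result of "no identification" is inconclusive.
2. Alternatively, use an L. pneumophila-specific qPCR for the mip gene. Suspend a colony in 200 µL of water, heat it at 95°C for ten minutes, and use 1 µL in a 10 µL reaction, with your usual controls.
3. Report the species as confirmed if either method identifies it, and note the atypical reactions. If mip is positive and the serogroup 1 marker srkA is negative, report non-serogroup 1.
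4. If these picks do not confirm, test the remaining suspect colonies, including any from the smaller volume, where competing organisms may be fewer. Dismiss the finding only when those also fail, preferably with MALDI-MS naming another organism.
5. If the count exceeds your action level, seek agreement between both methods. Include any latex-positive colonies in your checks, since latex can also react falsely.

If you cannot obtain either test, leave the result presumptive, because the pattern alone does not prove identity. Where your prescribed method requires cysteine dependence, give that result alongside the species identification.

The evidence for this behavior is narrow and comes from groundwater isolates recovered through Legiolert. Your plates rely on the same two confirmation tests, but only identifying your own isolates will show how often it affects you.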